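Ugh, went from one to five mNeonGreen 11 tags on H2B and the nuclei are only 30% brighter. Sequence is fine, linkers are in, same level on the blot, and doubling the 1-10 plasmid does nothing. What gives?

Most likely only one or two of your five tags are becoming fluorescent. The native mNeonGreen strand 11 works well alone but repeats poorly, probably because its hydrophobic residues make the copies stick together, even with linkers and excess 1-10.

I would rebuild the array without the final Asp-Met-Met of each repeat, since that tail adds little to the fold and the methionines are likely sticky. Keep residues 1 to 13 and your linkers, and try one or two added terminal aspartates for repulsion, with or without Tyr replacing Phe12. Use mNG3A(1-10), as these edits may not suit other partners. Not every edit helps, so screen them as arrays beside your current one, because single tags hide the defect. Lengthening short linkers to around 15 residues is a later option.

The runner-up is that the large fragment is still limiting. Doubling the DNA often adds little protein per cell, and H2B is so abundant that even a single tag can use up much of the pool. While you clone, cut the H2B plasmid five- to tenfold, making up the difference with empty vector, and hold the 1-10 constant. If the gap between one and five tags widens, you want a weaker promoter on H2B or a stable line with high 1-10 expression. If your H2B is integrated, compare cells across a wide range of 1-10 expression using a coexpressed marker.

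The measurement could also be compressing the difference. Check your existing images for saturated pixels and subtract the nuclear signal from cells expressing only 1-10. Select nuclei using another channel, since thresholding on green drops the dim single-tag cells and inflates their average.

For a decisive comparison, put mCherry on the H2B constructs and measure green over red per nucleus at 48 and 72 hours. A fold gain that grows with time suggests slow assembly, while one that stays near 1.3 even in weakly red cells points to the array itself. Expect well under fivefold even from a good array, and check bright cells for aggregates.

If the redesign does not rescue it, stop adding repeats. GFP11x7 with GFP1-10 is the better established way to amplify signal, and intact mNeonGreen on H2B is plenty if you just need bright nuclei.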